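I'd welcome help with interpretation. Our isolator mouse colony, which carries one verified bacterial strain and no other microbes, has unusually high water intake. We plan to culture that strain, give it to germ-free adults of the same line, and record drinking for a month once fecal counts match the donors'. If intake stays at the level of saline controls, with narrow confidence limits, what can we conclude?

Most people would ask about failed colonization, but your fecal counts will answer that. A subtler issue is that something tested in isolation can seem powerless because it has lost its collaborators. An isolate from a conventional colony can fail in germ-free mice yet work in antibiotic-treated mice from home, possibly thanks to surviving partners.

That explanation requires other microbes in the donor, and yours have none. Your single culture represents their entire microbiota.

Go ahead with the germ-free recipients, matching diet and housing to the donors', and take a negative at face value. Report that this microbiota, established in adults for a month, is insufficient to reproduce the high intake.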